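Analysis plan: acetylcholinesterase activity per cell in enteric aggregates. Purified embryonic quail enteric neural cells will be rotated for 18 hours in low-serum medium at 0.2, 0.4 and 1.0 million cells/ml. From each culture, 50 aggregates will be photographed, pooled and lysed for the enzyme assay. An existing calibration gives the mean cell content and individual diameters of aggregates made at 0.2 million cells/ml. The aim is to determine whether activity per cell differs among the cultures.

Cell content will be estimated separately for every pool. Although growth is self-limiting, the densest suspension is expected to make smaller, more plentiful aggregates, so a shared conversion would understate its activity per cell. Assuming equal packing, cells per aggregate will equal the calibration value × mean(d³ in the pool)/mean(d³ in the calibration), where d is diameter. Activity will be divided by 50 times that estimate. Overlooking a 20% diameter reduction would falsely halve the result. Because evidence for the size shift is limited, lysate DNA will provide a check across independent preparations.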